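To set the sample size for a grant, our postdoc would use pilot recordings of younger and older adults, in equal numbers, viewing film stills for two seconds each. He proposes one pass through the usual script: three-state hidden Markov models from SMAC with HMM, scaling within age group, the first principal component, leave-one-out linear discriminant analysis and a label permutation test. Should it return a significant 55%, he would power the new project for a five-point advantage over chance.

The same gaze recordings yield different hidden Markov fits under different random seeds. For two-second viewing of film stills analysed with this script, that moves average accuracy by a few points and alters whether weak classification counts as significant. His supposed advantage is about that size, and recruitment targets are very sensitive to the assumed effect. Permuting labels offers no protection because every permutation reuses the same fits.

He should first replace the scaling by age group, which uses the very labels being predicted. Pooled scaling, the component and the classifier must all come from training observations. Whether this also calms the variation remains to be checked.

He should then fix 10 seeds in advance, rebuild every model under each, and test each set against one shared collection of 2,000 participant-level shuffles, checking that these average about 50%. The grant should list every seed's real accuracy, shuffled accuracy and p value.

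If all runs are significant and cluster tightly compared with their advantage, he can plan around that range. If their verdicts conflict, he should call the pilot fragile and size the project for the smallest effect worth detecting.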